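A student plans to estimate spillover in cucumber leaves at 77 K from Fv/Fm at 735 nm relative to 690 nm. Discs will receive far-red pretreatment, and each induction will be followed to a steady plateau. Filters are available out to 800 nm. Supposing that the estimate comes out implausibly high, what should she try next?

Failure to reach Fm can be dismissed, since every trace runs to its plateau. The weaker point is that all the brightening in one window is ascribed to one process. A second source with the same timing will simply enlarge the apparent response. Injured cochlear tissue, for instance, can brighten without any calcium indicator, probably through cell shrinkage, and so inflate calcium signals.

In the leaf, direct PSII emission reaches the PSI detector and rises just as spillover does. She would be counting light that never passed through PSI as transferred energy.

Her longest filter is no cure. PSII has a smooth tail extending past the PSI band, so purity improves only until about 750 nm and then worsens. She should measure R = Fv/Fm at 690 nm and at 10 nm intervals over 730–780 nm, record the Fm spectrum, and detect where R is least. Fitting R = γR690 + (1 − γ)RI, with γ = (a + bλ)/Fm and constants a, b and RI, estimates the residual PSII share γ. Spillover is then (R/R690 − γ)/(1 − γ).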